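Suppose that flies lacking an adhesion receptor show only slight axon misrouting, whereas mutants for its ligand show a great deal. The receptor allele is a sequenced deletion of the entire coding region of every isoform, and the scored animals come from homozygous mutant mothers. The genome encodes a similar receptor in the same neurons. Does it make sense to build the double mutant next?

The answer follows from where an animal's receptor could come from.

The observed misrouting reflects whatever guidance survives the mutation. That guidance can be supplied by the mutated gene's own product or by something else. The gene's own product has two possible sources, which are the animal's chromosomes and material deposited by its mother.

When an allele leaves coding sequence in place, the first source stays open. The draper frameshift drpr^CR1 keeps short isoforms, for example, and the promoter deletion drpr^Δ5 gives bands of matching sizes in adult heads, although both stain negative. With alleles of that sort, one blots for protein and tests over a deficiency before invoking redundancy.

Here there is no coding sequence from which to translate any isoform, so the animal contributes none. Its mother carries the same deletion, so she contributes none either. All surviving guidance must therefore be independent of this receptor, and a blot or deficiency cross would not alter that deduction.

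The similar receptor is a reasonable candidate. Build the double mutant and score it beside both single mutants.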